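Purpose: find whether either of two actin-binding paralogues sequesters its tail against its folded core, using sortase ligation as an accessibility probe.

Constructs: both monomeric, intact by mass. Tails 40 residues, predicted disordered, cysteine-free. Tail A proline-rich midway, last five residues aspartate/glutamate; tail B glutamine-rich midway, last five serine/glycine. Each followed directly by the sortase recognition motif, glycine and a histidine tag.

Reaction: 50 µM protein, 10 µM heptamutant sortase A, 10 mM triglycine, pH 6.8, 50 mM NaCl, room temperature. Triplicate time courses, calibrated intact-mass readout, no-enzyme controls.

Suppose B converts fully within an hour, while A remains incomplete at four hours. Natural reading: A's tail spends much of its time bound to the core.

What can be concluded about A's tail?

If A's tail were bound to its core, its recognition motif could be less available and ligation would be slow, as supposed. The difficulty is whether a tail that never touched the core could behave the same way.

Both proteins are intact and monomeric, which disposes of truncation and oligomerisation, while calibration addresses unequal mass response. Triglycine is in 200-fold excess, and B's complete conversion shows that the enzyme works and the reaction can be driven forward. Neither tail can form disulphides. A's prolines lie well upstream of the motif and should tend to extend the chain.

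The residues beside the motif are harder to dismiss. A has five consecutive acidic residues where B has neutral, flexible ones, and this alone could alter recognition by sortase. Moreover, a histidine tag lies just across the motif. At pH 6.8 it will be partly protonated, more so near carboxylates, and 50 mM salt screens such short-range attraction only weakly. The acidic patch could therefore pair with the tag, bending the motif into a loop that sortase binds poorly. B has no equivalent patch. This interaction is unmeasured, but it would give an intact, monomeric, reproducibly slow substrate without involving the core, and none of the controls would expose it.

The explanations diverge when the core is removed. Local obstruction should persist in the isolated tail, whereas sequestration by the core should be relieved.

As it stands, the result would show only that A's motif is less reactive in this construct and buffer. I would withhold the sequestration claim and compare each protein with its own core-free tail, retaining the identical motif, glycine and tag under the same conditions. Core-dependent occlusion would be supported only if removing the core accelerated A substantially more than B.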